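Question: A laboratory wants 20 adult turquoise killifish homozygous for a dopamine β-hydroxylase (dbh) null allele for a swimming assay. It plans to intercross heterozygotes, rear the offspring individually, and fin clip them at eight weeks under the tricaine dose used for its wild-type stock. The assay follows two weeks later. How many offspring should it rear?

Model answer: Losses from fighting would usually be the first concern, but these fish live alone.

The calculation also assumes that a procedure suited to wild types is equally survivable for all genotypes. Where it isn't, identifying the wanted animals removes them, and Mendelian arithmetic overstates the yield. Eighty offspring give 20 homozygotes on average, and 120 give about 30 with a standard deviation near five. Either cohort could fall short if clipping kills mutants.

That possibility is real because adult dbh null zebrafish often die after standard tricaine at 0.16 mg/ml, yet survive 0.08 mg/ml. The reason is unknown, so for killifish this is only a suspicion.

The laboratory should budget provisionally for 120, and first clip a small batch at a reduced dose agreed with its veterinarian, perhaps half, cutting only unresponsive fish. It should genotype all of them, including any dead, and compare next-morning survival by genotype. The final number should be fixed once homozygotes are known to reach adulthood and recover from clipping.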